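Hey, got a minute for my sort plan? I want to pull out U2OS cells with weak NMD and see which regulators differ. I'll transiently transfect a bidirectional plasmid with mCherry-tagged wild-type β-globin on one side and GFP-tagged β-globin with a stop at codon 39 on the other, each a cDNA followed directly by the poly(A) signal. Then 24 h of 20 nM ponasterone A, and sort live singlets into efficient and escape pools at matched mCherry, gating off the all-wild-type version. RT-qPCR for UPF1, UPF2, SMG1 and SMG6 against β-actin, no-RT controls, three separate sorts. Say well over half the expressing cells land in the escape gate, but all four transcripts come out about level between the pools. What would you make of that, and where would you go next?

The first thing I'd ask is whether this reporter can trigger NMD. The stop at codon 39 works in the β-globin gene because it lies well upstream of the last exon junction, where splicing leaves a complex that the terminating ribosome never clears. Your inserts are cDNAs followed directly by the poly(A) signal, so there is no downstream splicing and no such complex. NMD can also respond to a long 3′ UTR, but this stop adds only about 320 nucleotides, and intronless β-globin is a poor substrate. Any residual decay is likely to be weak.

That would explain why so many cells overlap the all-wild-type control. The remaining spread in GFP at matched mCherry could come from promoter noise, fluorophore maturation or stability of the truncated fusion. I'm assuming GFP is upstream of the stop, since otherwise it wouldn't be translated. High plasmid load saturating NMD is another possibility, but it would only matter once you had a working substrate.

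So I'd read the large escape pool as a reporter that is barely being degraded, and the level UPF1, UPF2, SMG1 and SMG6 transcripts as the expected result of sorting on something other than NMD. It wouldn't tell you whether those regulators differ in cells with truly weak decay.

Before sorting again, rebuild both sides with the β-globin introns, especially intron 2, keeping the tags at the N-terminus. Confirm correct splicing, then check that mutant RNA is severalfold below wild type and recovers with UPF1 knockdown or SMG1 inhibition. Run your current plasmid alongside, where I'd expect little rescue. Use the inhibited mutant reporter to set the escape gate, since it makes the same truncated protein. Then verify that the new pools differ in endogenous NMD targets, and compare regulator protein and UPF1 phosphorylation as well as RNA.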